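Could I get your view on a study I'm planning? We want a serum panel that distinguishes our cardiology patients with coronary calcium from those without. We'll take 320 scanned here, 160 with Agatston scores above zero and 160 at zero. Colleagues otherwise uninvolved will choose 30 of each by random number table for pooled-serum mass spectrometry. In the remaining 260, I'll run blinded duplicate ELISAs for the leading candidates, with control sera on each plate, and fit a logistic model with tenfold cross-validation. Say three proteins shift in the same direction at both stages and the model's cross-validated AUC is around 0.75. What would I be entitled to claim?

Pooling hides individual variation, so one unusual serum could nominate a false candidate. Here, however, the pools only generate leads. These are then measured individually, by a different method, in 260 different patients, where a pooling artefact is unlikely to recur.

Optimism in the AUC is the next consideration. If the three proteins are picked using all 260 ELISA results, some information leaks into the cross-validation. With a short list already fixed by independent discovery, the inflation is probably small, and repeating any selection within each fold removes it.

Patients with calcium will also probably be older, and the proteins may partly track age or other risk factors. That would leave the discrimination real, although it limits claims of added value.

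The supportable claim is that three proteins, identified by mass spectrometry and corroborated by ELISA in separate patients, form an internally validated panel that moderately distinguishes Agatston scores above zero from zero in this centre's cardiology patients. With 130 per group, an AUC of 0.75 carries a rough 95% interval of 0.69–0.81. This justifies external validation, while value beyond ordinary risk factors would need a direct comparison with a clinical model.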